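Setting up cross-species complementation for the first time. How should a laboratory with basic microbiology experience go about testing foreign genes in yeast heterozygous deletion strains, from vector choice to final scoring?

Express the gene in the diploid, sporulate, and test whether deletion haploids survive.

1. Choose an essential gene's heterozygous kanMX strain carrying haploid selection markers.
2. Clone the intron-free foreign coding sequence into a URA3 CEN vector with a GPD promoter, and sequence it.
3. Transform using lithium acetate, including empty vector and yeast gene controls.
4. Sporulate three transformants in supplemented 1% potassium acetate for five to seven days at 25°C.
5. Plate equally on uracil-free haploid selection medium with and without 200 µg/ml G418, using glutamate instead of ammonium sulfate.
6. Compare colony numbers and sizes after three to seven days at 30°C. Growth well above vector suggests rescue.
7. Plating can miss rescue even when controls work. This varies between labs, so check each negative by dissecting about twenty tetrads on YPD, alongside both controls. Allow a week. Recurring G418-resistant, Ura+ colonies, however small, suggest rescue.
8. Confirm on 5-FOA, where true rescues die.

For remaining negatives, check expression and try a weaker promoter.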